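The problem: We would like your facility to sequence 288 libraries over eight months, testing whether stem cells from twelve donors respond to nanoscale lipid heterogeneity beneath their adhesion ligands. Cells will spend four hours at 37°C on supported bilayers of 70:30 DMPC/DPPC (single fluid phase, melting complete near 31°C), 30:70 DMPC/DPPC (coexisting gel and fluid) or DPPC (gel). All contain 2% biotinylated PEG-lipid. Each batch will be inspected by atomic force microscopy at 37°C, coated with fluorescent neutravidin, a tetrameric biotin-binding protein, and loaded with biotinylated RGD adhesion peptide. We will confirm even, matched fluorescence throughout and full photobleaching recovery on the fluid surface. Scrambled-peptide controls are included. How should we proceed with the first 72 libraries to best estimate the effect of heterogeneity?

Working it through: Your first 72 libraries would fit twelve donors, three surfaces and two peptides exactly, so the question is whether that comparison would isolate heterogeneity.

Donor variation is handled by pairing, and responses unrelated to RGD by the scrambled peptide. The mixed bilayer also differs in average mobility, but the fluid and gel surfaces bracket it, which helps in judging whether its response is merely intermediate. Gross differences in coating should appear in your fluorescence check. None of these would make me delay.

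What remains is whether the surface you inspect is the one the cells meet. Your microscopy comes before neutravidin. At roughly 0.6 square nanometres per lipid, 2% biotin gives one anchor per 30 square nanometres, about one neutravidin footprint. You could therefore be adding a crowded protein layer that crosslinks lipids in a mixture only six degrees above the end of its melting range. Crosslinking is known to shift phase behaviour in membranes near a boundary, so it could nucleate small ordered domains or clusters in your supposedly uniform control. It could also rearrange the domains in the mixed bilayer.

Would your later checks catch that? Domains below optical resolution would still look even, and bleaching could recover fully if they moved or exchanged molecules within a continuous fluid. Scrambled controls carry the same neutravidin. Every check could pass while you compared two heterogeneous surfaces, making a real response look absent.

I cannot say this will happen, but I am confident that the present checks would not exclude it. Before committing cells, repeat the atomic force microscopy on all three fully coated, peptide-loaded surfaces, in culture medium at 37°C, at the start and end of four hours. Image gently and compare with the same bilayers before coating.

If the fluid surface stays uniform and the mixture retains its domains, we will sequence the balanced set and estimate contrasts within donors. Otherwise, lower the biotin fraction across all surfaces until that distinction holds. Please hold the 72 libraries until those images are in.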